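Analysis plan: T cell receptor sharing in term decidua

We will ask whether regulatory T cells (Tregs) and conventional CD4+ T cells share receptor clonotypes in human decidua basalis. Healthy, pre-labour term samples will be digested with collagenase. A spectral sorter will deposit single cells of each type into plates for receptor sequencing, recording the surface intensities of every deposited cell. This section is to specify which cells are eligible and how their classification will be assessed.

Rationale. Eligibility will not initially depend on CD127. Some Tregs in collagenase-digested term decidua express this marker, so the CD25-high CD127-low definition used for blood would keep any above its threshold out of the plates. Their receptors would never be sequenced, and neither the index records nor the purity of deposited cells would expose the omission.

Step 1. Provisional definitions. We will display CD25 against CD26 for live, single CD4+ T cells. CD26 is expressed by conventional decidual cells and is low on Tregs, so CD25-high CD26-low events will be eligible as Tregs. CD25-low/intermediate events will be eligible as conventional cells. PD-1 will not assign lineage, because both types have more of it in decidua than in maternal blood.

Step 2. Reference staining. Since results with these markers vary by laboratory, we will assess them in our own material before filling plates. An unsorted aliquot will receive antibodies to CD4, CD25, CD26 and CD127. It will then be fixed and stained for FOXP3 and Helios, with double-positive CD4+ cells serving as the reference population.

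Step 3. Gate comparison. The CD26-low and CD127-low gates will share one CD25-high boundary. Purity will be the reference cells in a gate divided by all cells in that gate. Recovery will be the reference cells in a gate divided by all reference cells. Superiority of CD26 gating is not established, so both measures will be reported for both gates and will inform the final definition.

Step 4. Interpretation. We expect about four-fifths of the CD25-high CD26-low fraction to carry both factors, and will treat this as a guide to composition, with no role as an acceptance criterion. Shared clonotypes will accordingly be described as shared between Treg-enriched and conventional fractions.

Step 5. Collection. After reviewing the comparison, we will lock the definitions, retain CD127 intensity in the index files, and sort every donor under the same rules.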